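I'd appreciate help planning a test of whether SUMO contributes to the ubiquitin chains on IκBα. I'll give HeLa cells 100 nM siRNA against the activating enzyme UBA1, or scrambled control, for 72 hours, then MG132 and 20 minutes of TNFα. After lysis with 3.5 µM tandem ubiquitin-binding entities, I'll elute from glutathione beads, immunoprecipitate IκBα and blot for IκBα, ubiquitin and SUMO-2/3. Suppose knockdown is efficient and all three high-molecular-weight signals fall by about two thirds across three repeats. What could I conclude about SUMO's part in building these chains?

The siRNA determines what this experiment tests. UBA1 activates ubiquitin, whereas SUMO uses SAE1/UBA2 and Ubc9. Because UBA1 supplies nearly all cellular ubiquitylation, efficient depletion could readily explain a two-thirds loss without any SUMO involvement. TNFα triggers IκBα ubiquitylation and MG132 preserves the products, but neither restores ubiquitin activation.

The capture steps then couple the three signals. The ubiquitin-binding entities and glutathione beads recover only ubiquitin-associated material, so less ubiquitylated IκBα enters the immunoprecipitation, bringing proportionally less SUMO-2/3. This happens whether SUMO seeds the chains or is merely a passenger. Native elution and immunoprecipitation can also retain partners, so some SUMO signal could belong to associated proteins.

The result would therefore show that recovery of these species depends on UBA1 and that SUMO-2/3 copurifies with ubiquitylated IκBα. It would not show that SUMO helps build the chains. To test that, silence Ubc9 or UBA2, or briefly inhibit SUMO activation with TAK-981, and check that bulk ubiquitin conjugates, input IκBα and its phosphorylation are preserved. Include N-ethylmaleimide at lysis to protect SUMO conjugates, and denature the eluate before immunoprecipitation. Selective loss of ubiquitylated IκBα would then support a contribution from SUMO.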